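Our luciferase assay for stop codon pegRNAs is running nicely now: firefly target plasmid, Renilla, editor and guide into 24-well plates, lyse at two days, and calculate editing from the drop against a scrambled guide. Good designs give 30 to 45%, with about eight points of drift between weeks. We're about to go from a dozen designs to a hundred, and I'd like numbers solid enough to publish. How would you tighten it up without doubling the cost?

I'd move to 96-well plates and spend the savings on better controls and sequencing. The main weakness is that a drop against scrambled probably overstates editing. A targeted nickase can lower reporter protein without editing, even with mRNA unchanged, and neither scrambled nor Renilla controls for that. The background may vary between guides and change your ranking. Report the drop as reporter reduction, and take editing figures from sequence.

- Measure the background first, since its size in your luciferase assay is unknown. Run your existing dozen with Cas9 H840A nickase lacking reverse transcriptase, and a few with matched pegRNAs encoding silent changes. Give every finalist its own nickase partner, including any second nicking guide, and extend that to the other designs if the loss is appreciable. Editing-associated loss is roughly 1 − P/K, where P and K are firefly/Renilla with editor and with nickase. Check this approximation against sequencing, and don't apply one correction to all designs.

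- Scale down about fivefold. Start with 15,000 to 20,000 cells if they're 293T, about 100 ng total DNA at your current ratios, and 20 µl lysis buffer. Check that both signals remain linear.

- Put anchors on every plate. Use scrambled, a strong and a middling design, and a reporter with the stop already installed to define the floor. Expressing results relative to the strong design should absorb much of the weekly drift.

- Replicate across days. Three independent transfections in duplicate take about 600 wells plus controls, equivalent in area to roughly 120 of your current wells. Shuffle positions, avoid the edges and analyze log ratios with day as a block.

- Standardize the inputs. Use one large prep of each shared plasmid, one purification method for all guides, a narrow passage range and a fixed harvest time. Watch raw Renilla for toxicity.

- Sequence the top ten plus ten spanning the range. Barcode the replicates into one amplicon run at about 10,000 reads each, and report the fraction with exactly the intended edit, listing indels separately. Plasmid reads can understate editing of expressed copies, because much of the DNA never reaches the nucleus, so confirm key claims at an integrated or endogenous target.

Freeze duplicate cell pellets as you go, so you can choose what to sequence later. If luciferase and sequencing rank the designs differently, sequence all hundred and publish that as the primary measurement.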